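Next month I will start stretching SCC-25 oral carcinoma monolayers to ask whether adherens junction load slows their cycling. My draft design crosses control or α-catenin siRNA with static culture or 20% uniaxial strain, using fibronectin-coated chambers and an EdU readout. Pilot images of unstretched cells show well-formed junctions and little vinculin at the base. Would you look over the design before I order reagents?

Crossing stretch with knockdown is the standard design, but it leaves matrix signaling uncontrolled. Strain can switch on focal adhesion kinase (FAK) and drive enough proliferation to hide a junctional slowdown entirely. Weak basal vinculin at rest does not rule this out.

Order PF-573228 and put both siRNA arms on it. Add vehicle and drug-only arms, and give all four their own static controls. After about 40 hours at confluence in normal calcium, pretreat for two hours and keep the drug on to the end. Try 10 µM first, adjusting to the lowest dose that prevents the strain-induced rise in basal FAK phospho-Tyr925 while sparing attachment and measurable cycling. Stretch for six hours, then two more with 10 µM EdU.

Across at least four independent repeats, compare the logs of the stretched-to-static EdU ratios. Your hypothesis predicts that the drug uncovers a decrease and α-catenin siRNA erases it.

This pattern has not been consistent across laboratories. Determine which way SCC-25 responds, and confirm any decrease with another means of blocking FAK.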